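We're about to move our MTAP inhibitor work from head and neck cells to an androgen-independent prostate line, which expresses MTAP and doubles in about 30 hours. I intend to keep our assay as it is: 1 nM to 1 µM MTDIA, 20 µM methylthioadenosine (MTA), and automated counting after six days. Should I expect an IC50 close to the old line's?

You're changing the subject while keeping the deadline. That quietly assumes both subjects respond at the same pace, and if the new one is slower, an unfinished effect will look like a missing one. Electrophysiologists see this after knocking down the protein DPP6 in cultured neurons. The change in conductance is easy to miss early despite matched controls, and grows by two weeks, probably as the neurons mature.

Your six-day count is the equivalent of that early recording. You may get no IC50 within your range at all, even with the old line responding alongside, and wrongly decide that the drug doesn't work in these cells.

Eventually, though, the two might be quite close. Prostate lines that show nothing at day 6 can have IC50s in the tens of nanomolar by day 12, possibly because they first adapt by increasing MTAP. That is known for only a few lines, so measure yours. Allow twelve days or more, keep the MTA, and feed with fresh compounds every 48 hours. Replate and count on days 4, 8 and 12, dividing by MTA-only controls. Don't reject the line unless it stays flat throughout.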